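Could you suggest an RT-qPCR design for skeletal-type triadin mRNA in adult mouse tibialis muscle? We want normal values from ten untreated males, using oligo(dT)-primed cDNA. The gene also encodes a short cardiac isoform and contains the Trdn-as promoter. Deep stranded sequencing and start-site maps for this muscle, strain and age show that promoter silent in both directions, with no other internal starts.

The natural choice is a far 3′ junction, though a landmark identifies its owner only where nothing else displays it. Trpv1-Cre, meant to mark pain and temperature neurons, also marks some position sensors for that reason. In heart, the Trdn-as promoter produces a sense RNA that splices onto triadin's distal exons and passes for long mRNA, so the forward primer there must precede the promoter.

That impostor has to be transcribed to cause trouble, and in your muscle it isn't. Use an ordinary pair spanning a distal junction of the skeletal transcript you want. Aim for about 80–150 base pairs, measure efficiency with a dilution series, and normalise to your usual reference genes.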